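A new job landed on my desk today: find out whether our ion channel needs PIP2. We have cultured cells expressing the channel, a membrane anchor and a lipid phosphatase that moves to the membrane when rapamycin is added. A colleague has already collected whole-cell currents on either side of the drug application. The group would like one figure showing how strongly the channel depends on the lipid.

Most people would start by setting each cell's initial current to 100% and plotting the fall. I need to hold off, because rapamycin only relocates an enzyme that is already working. Pseudojanin with its anchor can nearly silence a sensitive channel such as KCNQ1/KCNE1 before recording begins. Scaling would erase that loss, and a small further fall could pass for insensitivity.

So my first figure will show currents without rapamycin. I need four groups: channel only, dead enzyme plus anchor, active enzyme plus anchor, and active enzyme alone. I will choose 10–25 cells apiece by fluorescence, however little current they have, and measure two minutes after break-in.

After converting to pA/pF, I will compute 1 − (test mean / dead-control mean) at every voltage. That is the fraction already lost. Matching baselines would let me use after/before ratios alongside time-matched dead controls. A lowered baseline goes in the report, with any drug response labelled as applying to the remainder.

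Some channels escape this and published experience is mixed, so I have to test ours directly.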